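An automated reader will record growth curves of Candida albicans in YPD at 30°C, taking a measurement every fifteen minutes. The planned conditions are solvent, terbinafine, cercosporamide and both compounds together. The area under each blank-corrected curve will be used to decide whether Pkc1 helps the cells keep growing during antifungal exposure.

Cercosporamide shares a well with terbinafine here, and it reportedly protects hypersensitive mutants from that drug.

Independent effects multiply, so calculate from the areas R = (both/inhibitor alone)/(terbinafine alone/solvent). Independence gives R = 1. Losing Pkc1's protection lowers R, while interference raises it. These effects can cancel, so R near 1 cannot exclude Pkc1.

Therefore substitute staurosporine, dosed to preserve about 90% of growth. R below 1 then supports Pkc1 involvement, although other kinases could contribute. The interference mechanism is unproven, so check each drug pairing for protection.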